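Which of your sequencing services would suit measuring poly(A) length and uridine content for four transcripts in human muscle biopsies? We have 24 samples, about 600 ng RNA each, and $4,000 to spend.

I'm an AI assistant and don't offer sequencing services, but what I'd request from a core or vendor is targeted 3' adapter ligation amplicon sequencing, sometimes called gene-specific TAIL-seq. Use paired-end Illumina for terminal uridines, plus one nanopore run of the same amplicons for length, since standard Illumina base calls measure long tails poorly.

Ligate about 200 ng of total RNA per sample to a UMI adapter, reverse transcribe from it, and amplify the four targets separately. That leaves enough for a repeat. Specify no oligo(dT) selection or extra 3' Ts on the RT primer, which lose short and uridylated tails. Ask for about 20% PhiX and at least 5,000 reads per target per sample. Include spike-ins with known tail lengths and U content, especially if you want internal Us, which are harder to distinguish from errors. Amplicons may overstate U at the start of the tail, so confirm any enrichment there with ribodepleted RNA-seq reads spanning the UTR-tail junction, or report it as possibly technical.

Preparing the libraries yourself, expect very roughly $1,200 for reagents and $2,000 for sequencing. Full custom service may exceed your budget, in which case keep Illumina and size the amplicons by capillary electrophoresis. Direct RNA sequencing is too costly for 24 samples and normally misses U-ended tails.

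Check RNA integrity first, aiming for a RIN of 7 or above, and pilot on commercial muscle RNA before committing the biopsies.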